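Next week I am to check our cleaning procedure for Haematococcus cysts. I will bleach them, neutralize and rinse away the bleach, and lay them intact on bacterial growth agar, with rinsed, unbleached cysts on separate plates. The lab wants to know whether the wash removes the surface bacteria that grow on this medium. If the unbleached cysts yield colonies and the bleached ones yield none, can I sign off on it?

The cysts go onto the agar intact, and the question concerns only what grows from their surfaces. Bleach washes can mislead when a fall in a taxon's 16S reads is used to rule out its living inside the host, since a real endosymbiont can be depleted too. I am making no claim about internal residents, so there is nothing to locate by imaging.

I will incubate both sets together. If the controls grow colonies and the treated plates stay clean, I will record successful removal of the surface bacteria culturable on this medium and sign off.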